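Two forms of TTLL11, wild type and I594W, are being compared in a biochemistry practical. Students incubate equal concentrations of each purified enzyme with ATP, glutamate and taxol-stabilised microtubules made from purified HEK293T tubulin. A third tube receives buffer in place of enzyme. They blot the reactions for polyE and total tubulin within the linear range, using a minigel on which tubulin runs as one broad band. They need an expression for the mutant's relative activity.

PolyE reports glutamate chains regardless of the protein carrying them. After normalising to total tubulin, we can therefore write the band's signal as S = B + T + X. Here B is the pre-existing signal, T is new glutamylation on tubulin, and X is new glutamylation on other proteins in the box.

Subtracting the buffer control removes only B, so the measured ratio is (T_mutant + X_mutant)/(T_wild-type + X_wild-type). If X is constant and makes up a fraction f of the denominator, this becomes f + (1 − f)r, where r is the true relative activity.

In lysates of TTLL11-transfected HEK293T cells, f exceeds zero because an unidentified substrate between α- and β-tubulin remains modified by binding-defective mutants. There, β must be located by antibody and measured apart from that band.

In this practical, both tubulin and enzyme were purified before mixing, so that cellular substrate should be absent. With f = 0, the ratio reduces to r. The students should measure the whole broad band and calculate r = (S_mutant − S_buffer)/(S_wild-type − S_buffer).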